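When a 16S survey sets the recipe for a synthetic gut community, the choice of DNA or RNA can decide whether the host survives. RNA is tempting because DNA includes dead cells. But in onion maggots, five strains in roughly RNA-based proportions cut survival to about a quarter of that with the natural community. Even germ-free larvae survive better than those given this mixture. The same strains in roughly DNA-based proportions support normal survival.

The proportions cause this difference. Too much of the dominant strain is one possible explanation, and shifts in the minor members are another. In these larvae, Providencia's share is more than twice as large in RNA profiles, while most other common genera are scarcer. That may reflect rRNA content per cell or differences between extraction kits, and which profile better matches cell numbers is not established.

Either method serves for simply naming the leading genus in onion maggots. The choice also cannot affect your inoculum if its strains and ratios are already fixed, or if you transfer a whole community.

Results of DNA and RNA comparisons differ between labs. RNA enlarges the leading taxon in microbial mats, favours a different one in cattle rumen, and detects more rare taxa in cotton leafworm. DNA's advantage for recipes is not established beyond onion maggots, so check your own system. Sequence both from the same few gut pools, using the same lysis method, and compare leading and rare taxa at equal read depth. If the recipes agree, use DNA. Otherwise, test both at equal dose and keep whichever matches natural survival and weight, revising ratios or strains if neither does.

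One way to build the mixture is to grow isolates from the host separately, adjust them to a density based on plate counts of the feeding substrate, and mix by volume. For onion maggots, a working recipe uses their own gut isolates of Providencia, Lampropedia, Lactococcus, Koukoulia and Brucella at 60:15:20:1:4, each at 10^7 CFU/mL in PBS, with 1 mL of mixture per 100 sterilized eggs.

Do not judge a recipe by egg hatch, which stays normal in onion maggots even with a harmful mixture. Include germ-free animals, because survival below theirs shows harm rather than a missing benefit. Base your ratios on DNA by default, and confirm survival and weight against both natural-community and germ-free controls.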